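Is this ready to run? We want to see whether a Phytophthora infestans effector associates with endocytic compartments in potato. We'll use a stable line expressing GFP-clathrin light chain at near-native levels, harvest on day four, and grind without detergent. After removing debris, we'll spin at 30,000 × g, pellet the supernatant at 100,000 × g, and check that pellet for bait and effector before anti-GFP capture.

People will ask first about overexpression artefacts, but your near-native bait level largely answers that.

I would hold off because one fraction leaves the experiment unexamined. A routine preparation step can split a population along the very line that matters, making something present seem absent. Deer parasite surveys meet this when they inspect only hides, and miss a worm whose nodules mostly stay on the skinned carcass.

Your carcass may be the 30,000 × g pellet. Plant vesicles lose their clathrin gradually, so your bait probably also marks larger compartments that sediment there. If those carry the effector, your pull-down will read low and you may dismiss a real association.

In infected Nicotiana benthamiana, effectors co-purify mainly from that slower pellet and poorly from the 100,000 × g one. Both crude pellets contain bait and effector, so your input check would not warn you. For potato this is a suspicion, which one paired capture should settle. Resuspend both pellets without detergent and put them on separate beads, giving the slower one priority if material is short. Compare eluates from equal leaf weights for total effector and effector per captured clathrin. Treat the 30,000 × g pellet as your primary fraction unless that comparison favours the other.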